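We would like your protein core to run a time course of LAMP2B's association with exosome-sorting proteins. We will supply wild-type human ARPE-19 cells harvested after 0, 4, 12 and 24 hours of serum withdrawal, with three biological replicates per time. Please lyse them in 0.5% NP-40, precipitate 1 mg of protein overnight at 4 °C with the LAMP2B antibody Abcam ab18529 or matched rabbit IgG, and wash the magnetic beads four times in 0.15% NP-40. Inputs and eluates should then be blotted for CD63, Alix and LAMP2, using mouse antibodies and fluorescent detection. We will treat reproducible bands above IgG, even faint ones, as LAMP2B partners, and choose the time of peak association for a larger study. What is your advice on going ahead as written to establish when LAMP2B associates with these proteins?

My first thought is that this is a conventional co-precipitation, so I am asking what else could give reproducible bands above IgG.

Antibody chains are an unlikely explanation, since cross-adsorbed anti-mouse secondaries should barely detect rabbit IgG. Bead binding is covered by the IgG control, and changing protein abundance by the inputs. Mild detergent could preserve membrane patches containing both LAMP2 and CD63, which limits any conclusion to association rather than direct binding.

What remains untested is whether this antibody brings these proteins down through LAMP2B in these cells. LAMP2 isoforms share their luminal domain and differ only in their related transmembrane segments and short tails. A general LAMP2 blot would therefore look reassuring even if the antibody also captured LAMP2A or LAMP2C. It could also bind an unrelated protein that carries CD63 or Alix. Matched IgG cannot reveal either problem, and replicates would faithfully repeat it. I do not know that this antibody cross-reacts, but accepting faint bands means that even slight cross-reactivity could determine your peak.

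Would peptide competition settle it? I doubt it, because the peptide would block cross-reactive binding too. A complete LAMP2 knockout would expose unrelated targets but leave the isoform question open. Removing LAMP2B alone tests both.

So I would hold the full series for one pilot, using siRNA against the LAMP2B-specific exon alongside control siRNA, with isoform-specific RT-qPCR confirming that LAMP2B falls while the others persist. We would run your protocol on both, pooling the four times within each condition to avoid missing a transient association. If CD63 and Alix recovery falls with LAMP2B depletion while their inputs hold, proceed, quantifying each relative to recovered LAMP2. Bands that persist despite good depletion should not be called partners.

I expect LAMP2 to precipitate, but I am unsure that faint partner bands will pass, and confident that the present controls cannot decide it.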